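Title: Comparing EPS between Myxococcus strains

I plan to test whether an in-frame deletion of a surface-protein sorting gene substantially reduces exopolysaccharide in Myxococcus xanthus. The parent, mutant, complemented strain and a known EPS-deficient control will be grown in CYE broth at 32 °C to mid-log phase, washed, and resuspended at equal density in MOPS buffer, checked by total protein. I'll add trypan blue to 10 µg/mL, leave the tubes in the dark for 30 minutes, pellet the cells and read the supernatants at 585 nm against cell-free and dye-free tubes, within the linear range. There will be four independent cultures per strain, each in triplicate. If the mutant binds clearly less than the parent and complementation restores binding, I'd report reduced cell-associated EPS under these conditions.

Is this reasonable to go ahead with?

Trypan blue depletion is an indirect measure, so I want to think through what besides exopolysaccharide could change the dye left in solution. A sorting mutant may display fewer surface proteins, and the dye can bind protein. However, the EPS-deficient control shows how much binding remains when cells have their surface proteins but little polysaccharide. If that background is small, as I would expect, losing some proteins is unlikely to explain a substantial fall.

An envelope defect could also let dye into damaged cells. That would increase binding, working against the proposed finding, and mid-log cultures given a brief incubation should be mostly intact. Clumping is another candidate, since EPS-rich Myxococcus cells aggregate and make optical density unreliable. Checking total protein addresses that, and a change in one class of surface proteins should barely shift the total.

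Cells with little EPS may pellet less tightly, leaving turbidity that looks like unbound dye. The dye-free tubes should reveal this, while the cell-free tubes establish the starting signal and account for dye lost to the plastic. Readings within the linear range should then give a fair comparison between strains.

I also wonder whether the mutant might make normal amounts of polysaccharide but shed it into the broth or washes. That would undermine a claim about synthesis, but the proposed wording is reduced cell-associated EPS, which would still be true. Likewise, growth on a surface might give a different result, but the conclusion is restricted to these conditions. The in-frame deletion and complementation make polarity or an unrelated mutation unlikely explanations, and the claim does not require the gene to act directly on the EPS machinery.

None of these risks looks large enough to justify altering the design, and I would go ahead as planned. If the mutant binds clearly less dye, complementation restores binding and the deficient control reads low, I would be fairly confident in reporting reduced cell-associated EPS under these conditions.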